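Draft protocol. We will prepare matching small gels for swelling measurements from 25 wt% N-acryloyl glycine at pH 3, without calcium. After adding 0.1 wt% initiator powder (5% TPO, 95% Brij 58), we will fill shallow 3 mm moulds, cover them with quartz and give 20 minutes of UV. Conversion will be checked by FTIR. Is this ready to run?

Comments. The initiator dose comes without a weaker alternative, and an ample dose can overshoot the best result. In protein pulldowns, for instance, extra bait can capture fewer partners, possibly by detaining them in solution. This powder has such a limit in flowing droplets, where 0.1 wt% can scatter sizes and 0.001 wt% is the better start. Its surfactant probably makes the stream jet.

That problem needs a liquid stream breaking up in oil. These gels take their dimensions from moulds, so there is no break-up to disturb, and thin layers of this concentrated monomer gel readily at the stated loading. The draft can run as written.

1. Mix the solution with 0.1 wt% powder.
2. Fill, cover and illuminate the moulds for 20 minutes.
3. Check conversion as planned, and begin the swelling measurements.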